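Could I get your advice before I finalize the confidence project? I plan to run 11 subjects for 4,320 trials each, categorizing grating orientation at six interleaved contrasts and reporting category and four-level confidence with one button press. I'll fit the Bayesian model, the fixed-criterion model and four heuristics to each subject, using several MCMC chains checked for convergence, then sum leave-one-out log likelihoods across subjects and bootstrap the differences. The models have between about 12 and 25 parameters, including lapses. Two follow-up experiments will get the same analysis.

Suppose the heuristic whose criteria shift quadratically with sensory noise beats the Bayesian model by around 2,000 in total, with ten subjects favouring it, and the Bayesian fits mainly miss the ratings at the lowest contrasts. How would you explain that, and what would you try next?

Let's put the gap on a scale first. A total of 2,000 is about 180 per subject, or 0.04 per trial, and ten subjects point the same way.

Could leave-one-out be flattering the more flexible model? It already charges for overfitting by scoring held-out predictions. Our models differ by at most about 13 parameters, and even BIC would charge only about 54 log-likelihood units per subject for those, or 600 overall. Changing the metric is very unlikely to reverse the ranking.

Could we have misdescribed the noise at low contrast? That deserves more attention, because Bayesian criteria are tied to the fitted noise, while the heuristic has slack to absorb errors. But the error would need to be substantial, and the category choices also constrain that noise, so I'd expect a correction to narrow the gap without closing it.

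We would therefore read this as people adjusting confidence for sensory uncertainty, provided the fixed-criterion model also loses, but not in the way this Bayesian model prescribes. The lowest contrasts are where we'd expect the miss, since noise is greatest there and the rules diverge most. It doesn't establish that the brain computes a quadratic.

Next, we'd plot ratings against orientation at each contrast and refit with noise free at each level. Then we'd try Bayesian observers who misjudge their own noise or the category distributions, or who have decision noise. We'd confirm model recovery by simulation, then fix that model set before the two follow-ups.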